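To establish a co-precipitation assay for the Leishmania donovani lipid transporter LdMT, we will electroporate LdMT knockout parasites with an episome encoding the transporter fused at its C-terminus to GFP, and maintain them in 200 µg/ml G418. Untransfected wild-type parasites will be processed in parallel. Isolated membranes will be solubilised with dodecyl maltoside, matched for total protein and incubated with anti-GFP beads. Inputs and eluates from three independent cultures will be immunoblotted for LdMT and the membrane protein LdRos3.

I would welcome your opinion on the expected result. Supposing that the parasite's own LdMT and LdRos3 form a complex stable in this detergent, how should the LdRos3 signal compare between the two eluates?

LdRos3 should be clearly present in the LdMT-GFP eluate and absent or faint in the wild-type eluate in all three replicates, although both inputs will contain it. Wild-type parasites have the complex too, but without GFP the beads cannot capture it, so that lane measures background.

Could the tag prevent the association? It would have to misfold most of the transporter or cover its binding surface. LdMT is a P4-ATPase, and these bind Cdc50 partners such as LdRos3 largely through membrane and extracellular contacts, whereas GFP sits on the cytoplasmic tail, where tags are usually tolerated. The knockout also leaves no untagged LdMT to compete for LdRos3. The design suits its purpose.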